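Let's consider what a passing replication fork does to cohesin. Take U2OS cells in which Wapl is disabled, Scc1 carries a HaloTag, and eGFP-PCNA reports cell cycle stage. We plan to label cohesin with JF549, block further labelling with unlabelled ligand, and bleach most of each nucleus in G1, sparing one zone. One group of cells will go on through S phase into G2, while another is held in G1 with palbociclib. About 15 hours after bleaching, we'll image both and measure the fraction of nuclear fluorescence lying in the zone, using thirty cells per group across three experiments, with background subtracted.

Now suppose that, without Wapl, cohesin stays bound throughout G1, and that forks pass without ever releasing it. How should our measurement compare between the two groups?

I'll start by following the molecules that can still glow. After the bleach, they are mostly cohesins bound to chromatin in the spared zone. Cohesin made later stays dark because of the blocking ligand, so new synthesis adds nothing to either the zone or the nuclear total. If forks never release the old cohesin, it remains on the same stretch of DNA or its sister copy, and the two sisters lie close together. Replication therefore doubles the DNA without doubling or exporting the signal.

My first worry is that the chromatin itself could wander over 15 hours and carry bound cohesin out of the zone. To erase the pattern, it would have to mix over several micrometres. Interphase loci are mostly confined to roughly a micrometre, and chromosome territories largely keep their positions until mitosis. Replication and nuclear growth may soften or stretch the boundary, but that should be a modest effect for a zone several micrometres wide. Whole nuclei can move and rotate, so I'd define the zone relative to the nucleus and use PCNA to confirm passage through S phase without division.

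I also wonder about losing signal through protein turnover or imaging. Losses spread evenly over the labelled molecules reduce the zone and the total together, so they cancel in the fraction. They would matter only if the signal approached background, which is unlikely with a bright dye, stably bound cohesin and sparse imaging.

I therefore expect about the same fraction in both groups, with fluorescence still strongly concentrated in the spared zone and perhaps slightly below its starting value because of blurring. If forks instead released cohesin to diffuse and rebind elsewhere, the G2 fraction would fall toward the zone's share of the nucleus while the G1 fraction stayed high. Under the stated assumption, that gap should not appear.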